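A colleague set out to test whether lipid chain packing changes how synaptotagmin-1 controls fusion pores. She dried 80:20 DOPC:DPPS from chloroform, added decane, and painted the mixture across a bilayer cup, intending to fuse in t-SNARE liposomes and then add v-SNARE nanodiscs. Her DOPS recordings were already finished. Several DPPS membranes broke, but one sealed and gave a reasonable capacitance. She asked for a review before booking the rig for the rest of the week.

The preparation needs to change before she records. DPPS dissolves too poorly in decane for painting, so even the surviving membrane may contain less than she intended, by an unknown amount. Neither chloroform premixing nor warming is a dependable cure. Falling back on DOPS would remove the saturated chain packing she wants to study.

She should deliver the lipids from water and add decane last.

1. Suspend 18.9 mg DOPC and 4.5 mg DPPS in 1 mL pure water, giving 30 mM total lipid.
2. Combine 5 µL with 1 µL of aqueous t-SNARE liposomes at about 400 µM lipid and 400 nM protein. This replaces her liposome fusion step.
3. Place the drop over the aperture and dry the cup horizontally in a vacuum desiccator for 60 minutes.
4. Mount it promptly and fill the interior (trans) with 25 mM HEPES, 10 mM KCl, pH 7.4.
5. Press firmly on the top of the cup until a little buffer clears the lipid plug.
6. Fill the cis chamber with 25 mM HEPES, 100 mM KCl.
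7. Reseal the hole with a fine brush dipped in plain decane, and follow thinning by capacitance.
8. Exchange the cis buffer and require a quiet baseline before adding nanodiscs. If multiple pores appear, use less t-SNARE next time.

Her DOPS recordings must be repeated this way, or preparation will be confounded with composition.

A seal does not show that DPPS is present, so she also needs a functional check. With synaptotagmin-1, 0.5 mM free calcium should enlarge and stabilize pores in DOPS but not DPPS. Synaptotagmin-7 should still give roughly tenfold longer openings in DPPS. The method rests on few recordings, and her report should say that composition was inferred and that the membranes contain decane.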